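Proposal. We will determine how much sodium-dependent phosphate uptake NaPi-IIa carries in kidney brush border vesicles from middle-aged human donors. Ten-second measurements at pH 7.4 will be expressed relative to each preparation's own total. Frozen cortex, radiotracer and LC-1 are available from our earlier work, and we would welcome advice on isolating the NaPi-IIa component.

Review. Uneven vesicle yield is the usual objection, but normalising within preparations deals with it.

The harder task is isolating one contributor from several similar ones. Whatever removes it may remove the others, making it look responsible for their work. Immunologists meet this when clodronate liposomes aimed at abdominal macrophages also wipe out most of those in the liver.

Here the unintended casualties would be NaPi-IIb and NaPi-IIc. Your LC-1, although published for NaPi-IIa, blocks all three SLC34 transporters, and used alone would raise your estimate by roughly 20–40 percentage points.

Please budget for the selective inhibitor BAY-767. Run it beside vehicle and LC-1, in triplicate in NaCl and KCl, titrating both compounds up to 100 µM. Report BAY-767-sensitive uptake as NaPi-IIa, the difference between inhibitors as NaPi-IIb/c, and the sodium-dependent remainder as non-SLC34.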